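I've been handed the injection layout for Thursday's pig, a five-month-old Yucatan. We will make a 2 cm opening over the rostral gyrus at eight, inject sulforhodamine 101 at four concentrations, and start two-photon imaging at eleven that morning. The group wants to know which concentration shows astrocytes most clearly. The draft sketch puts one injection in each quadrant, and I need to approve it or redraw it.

Only three hours separate drilling from imaging. If this pig were coming back in a month or more, I would group the sites medially, because a growing skull remodels and covers the cortex on the lateral side of the hole. Bone cannot do that in a morning, so the opening will frame the same tissue throughout. Crowding the injections toward the midline would just make the dye patches more likely to overlap. I'll approve one per quadrant, avoid the surface vessels, and leave room at the rim for the objective.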